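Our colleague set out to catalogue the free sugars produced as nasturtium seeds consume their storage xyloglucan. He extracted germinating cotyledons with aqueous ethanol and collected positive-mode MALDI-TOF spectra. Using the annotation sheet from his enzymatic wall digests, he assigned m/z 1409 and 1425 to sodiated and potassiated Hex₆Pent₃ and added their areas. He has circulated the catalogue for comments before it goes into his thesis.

The assignment of 1425 needs more support. Potassium is a reasonable explanation in a fresh wall digest, but these sugars were released inside living tissue. In germinating Arabidopsis seeds without α-xylosidase, free xyloglucan fragments can be substantially oxidized, and their sodium adducts overlap the unmodified potassium adducts in routine MALDI-TOF. That evidence does not extend to nasturtium, so he should test his own material before adding areas.

The deciding measurement is negative-mode LC-MS/MS at high resolution. Deprotonated Hex₆Pent₃ is expected at 1385.447. Potassium attachment cannot explain a deprotonated partner 15.995 Da higher, at 1401.442. If that ion appears, he should fragment it and look for 1265. This loss of 136 Da, replacing the normal cross-ring loss of 120 Da, would locate the oxygen on the reducing-end residue. An unmodified standard taken through the extraction would reveal oxidation at the bench.

Respotting with excess sodium is a useful quick check, since a potassium adduct should shrink relative to 1409. A partial decrease would still allow a mixture. For now, the catalogue should keep the areas apart and state both possibilities.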